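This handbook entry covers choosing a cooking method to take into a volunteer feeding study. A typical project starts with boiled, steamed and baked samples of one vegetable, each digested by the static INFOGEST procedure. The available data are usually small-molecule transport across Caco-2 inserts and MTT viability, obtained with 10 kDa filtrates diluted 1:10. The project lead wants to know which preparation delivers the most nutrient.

1. Hold off choosing from those data. A 10 kDa filtrate can weaken the barrier despite normal MTT, so the apparent winner may simply cause the most leakage.
2. Digest again with a water blank, which reveals damage from the digestive fluids. Remove solids at 4,500 × g for 10 minutes at 4°C.
3. Ultrafilter at 3 kDa (4,000 × g, 60 minutes, 4°C), then at 0.22 µm. This cutoff is the key change, because it generally preserves the barrier at 1:10.
4. Check nutrient recovery, since protein-bound and micelle-borne compounds can be retained.
5. Dose at 1:10 in serum-free, phenol red-free DMEM. Reserve 1:5 for foods shown to tolerate it.
6. Pilot every preparation at each exposure time, because results between laboratories are inconsistent. Calculate resistance as 100 × (treated after / treated before) / (medium control after / medium control before) to allow for washing.
7. Dilute further unless resistance and viability both reach 80% of control. Choose the cooking method from passing conditions only, so that leakage does not drive the decision.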